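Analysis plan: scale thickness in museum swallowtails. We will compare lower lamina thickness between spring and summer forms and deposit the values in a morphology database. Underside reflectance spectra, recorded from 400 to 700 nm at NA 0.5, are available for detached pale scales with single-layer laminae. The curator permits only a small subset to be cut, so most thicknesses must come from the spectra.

Calibration will take priority in allocating scales for cutting. Lamina peaks and troughs can sit 40–80 nm to the red of section-based calculations, so an uncorrected fit would probably overstate sectioned thickness by 20–25 nm. Neither tilt nor metal coating accounts for this. The figures come largely from nymphalids, and laboratories do not all agree, so we will test them in swallowtails.

1. We will fit each spectrum to a film in air with maxima at λ = 2nd·cosθ/(m + ½), where d is thickness, m is the integer order, n = 1.56 and mean cosθ is 0.975.

2. We will section scales spanning the fitted range in both forms, taking at least twelve edge-on readings across three scales per sample. Cover and ground scales will remain separate.

3. We will calculate the mean of fitted minus sectioned thickness, validate it on withheld specimens, and subtract it from every optical estimate. Provisionally, a 520 nm peak with m = 1 yields 256 nm, corrected to 231–236 nm.

4. We will deposit raw and corrected values, excluding scales without clear spectral features.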